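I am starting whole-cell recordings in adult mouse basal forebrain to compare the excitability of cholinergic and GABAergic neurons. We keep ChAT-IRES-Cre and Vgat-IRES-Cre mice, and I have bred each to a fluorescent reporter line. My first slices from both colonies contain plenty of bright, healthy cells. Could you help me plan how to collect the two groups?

Your ChAT cross will probably serve, since such crosses are usually about as specific here as adult viral labeling. Change the Vgat arm, however. A cross permanently records Cre expression at any age, and with Vgat it can label most local cholinergic neurons, blurring your comparison.

1. Inject eight-week-old Vgat-IRES-Cre mice lacking the reporter with about 30 nl of AAV10-hSyn-DIO-mCherry, at a few times 10^12 genome copies per ml. Inject Cre-negative littermates too.
2. Wait four weeks. Confirm that the littermates are essentially unlabeled, and verify the labeled population by Vgat in situ hybridization.
3. Immunostain both groups for ChAT. Within the recording region, divide double-labeled cells by all fluorescent cells. Aim for at least 95% in the ChAT group and close to zero in the Vgat group.
4. Exclude any mouse from the ChAT cross with obvious off-target expression.
5. Patch with biocytin to confirm identity afterward, avoiding injection tracks.

Specificity varies between laboratories and animals, so finish the histology before collecting your main dataset.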